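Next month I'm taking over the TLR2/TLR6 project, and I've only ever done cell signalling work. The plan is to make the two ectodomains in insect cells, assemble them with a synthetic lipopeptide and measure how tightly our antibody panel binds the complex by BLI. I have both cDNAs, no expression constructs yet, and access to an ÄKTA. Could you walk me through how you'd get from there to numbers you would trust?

I'd express each ectodomain separately, purify the assembled complex, and measure it against immobilised antibodies. Allow about three months.

Make baculovirus constructs with a gp67 signal peptide and different C-terminal tags, such as His and Twin-Strep. Native ectodomains can express poorly, so make the published hagfish VLR hybrids as backups, remembering that they lose some epitopes. Harvest High Five medium 48 to 72 hours after infection, buffer exchange it to protect the resins, then run affinity and gel filtration.

Mix the proteins equally with a two- to fivefold excess of Pam2CSK4, the diacylated ligand for this pair. Look for an earlier Superdex 200 peak than without ligand, containing both chains, and confirm 1:1 assembly by SEC-MALS and blots for both tags.

For BLI, load antibodies lightly on anti-Fc sensors and try threefold dilutions from 300 nM, with five minutes of association and ten of dissociation. Use HEPES saline with 0.1% BSA and constant lipopeptide, subtract a buffer reference, and include an isotype control and each ectodomain alone.

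The main trap is the complex dissociating on dilution, so check it at assay concentrations, ideally by mass photometry. If it separates, tether the chains with a heterodimeric zipper. Trust the numbers when global fits are clean and two independent preps agree within about twofold.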